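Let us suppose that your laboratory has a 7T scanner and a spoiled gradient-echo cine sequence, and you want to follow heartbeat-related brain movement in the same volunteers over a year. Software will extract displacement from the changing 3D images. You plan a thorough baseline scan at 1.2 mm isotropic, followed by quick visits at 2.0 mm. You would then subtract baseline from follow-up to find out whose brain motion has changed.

That subtraction would contain any effect of changing the voxel size. Many of you will guess that coarser images show less movement. Yet in human brain cine at 3T, with balanced steady-state contrast, 3D q-aMRI gives larger displacements once voxels exceed about 1.8 mm. It does this even when matrix and physical smoothing are matched.

Why should that be? Probably because tissue and fluid mix within large voxels, producing brightness changes that the algorithm reads as movement. That explanation is unconfirmed, and you don't need to settle it to design your study.

Your field strength and contrast are different, and we can't assume the same behaviour carries over. So take one representative volunteer and, in one sitting, run 1.2 mm, then 2.0 mm, then both again. Use a common matrix and the same physical smoothing, and compare regional displacements in millimetres. If changing resolution moves the answer clearly more than repeating a scan does, voxel size affects your measurement.

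Start from the simple design: stay at 1.2 mm, with unchanged processing, from the first visit to the last.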